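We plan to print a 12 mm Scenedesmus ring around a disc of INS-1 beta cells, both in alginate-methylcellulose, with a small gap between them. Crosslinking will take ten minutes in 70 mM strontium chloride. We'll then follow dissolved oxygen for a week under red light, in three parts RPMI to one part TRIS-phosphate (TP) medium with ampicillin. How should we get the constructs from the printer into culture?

The open step takes two kinds of cell out of a shared treatment bath and into a medium that chiefly suits one of them. A recipe can be acceptable to both partners without every route into it being safe. The less favoured partner may be lost slowly, well after it has passed inspection.

In your wells, that partner is the alga. Moved straight from strontium into the RPMI blend, Scenedesmus can look normal and yet have no detectable photosynthetic yield by day four. You would record little oxygen and might decide that the ring was too small.

A five-minute soak in the algae's own medium prevents this. It is a practical finding with no known explanation, so follow it closely. Have TP ready before printing, made with 0.75 g/L sodium nitrate instead of ammonium chloride to spare the INS-1 cells. When crosslinking ends, remove the strontium and immediately submerge the whole construct in TP. Don't be put off by the thought of strontium phosphate, since TP has less phosphate than RPMI and the gels stay intact. Beta cells reportedly tolerate the soak, though you should confirm this by viability staining with and without it.

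Use a timer, because a thirty-second rinse preserves only a small part of the activity. After the full five minutes, draw off the TP and add your co-culture medium.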